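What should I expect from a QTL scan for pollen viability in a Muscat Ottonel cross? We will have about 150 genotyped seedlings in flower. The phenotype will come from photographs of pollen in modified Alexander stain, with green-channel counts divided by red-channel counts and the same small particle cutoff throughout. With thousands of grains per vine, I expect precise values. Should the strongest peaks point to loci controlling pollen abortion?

They could, but your phenotype may mix viability with something else. Small fuchsin-stained blobs are common in Muscat Ottonel pollen preparations. They register in green but not red, so any that pass your cutoff raise the score. If their abundance differs among seedlings, that could blur real peaks or, if inherited, produce a misleading one. Counting more grains will not remove the bias.

Before mapping, measure aborted grains, viable grains and blobs across the family. Keep the red minimum low enough for aborted grains, and put the green minimum just below the smallest viable grain. Run a few images per genotype, including the most blob-rich, at both the shared and raised green values. Inspect the losses and compare both runs with hand counts within each genotype.

Use the raised value if agreement improves and only blobs, debris or aborted grains go. Lower it if viable grains go. Keep one cutoff if nothing changes and both runs match your counts. Hand-score vines whose blobs cannot be excluded by size, then run the scan on the checked phenotypes.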